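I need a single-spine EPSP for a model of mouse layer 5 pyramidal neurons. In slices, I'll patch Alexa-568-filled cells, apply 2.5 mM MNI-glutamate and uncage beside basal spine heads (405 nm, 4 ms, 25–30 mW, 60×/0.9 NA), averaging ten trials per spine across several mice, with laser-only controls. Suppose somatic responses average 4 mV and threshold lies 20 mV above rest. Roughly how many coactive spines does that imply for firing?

Your 405 nm light uncages by one-photon absorption, releasing glutamate throughout the cones above and below the focus. At roughly 100 µJ per pulse, with 4 ms for diffusion, it will probably activate neighbouring spines and shaft receptors. Indeed, 4 mV is around ten times a typical basal spine's somatic EPSP of roughly 0.2–0.8 mV. Laser-only controls cannot detect this spread.

Dividing 20 by 4 gives five such compound responses, so it substantially underestimates the spine count. Provisionally use 0.5 mV, implying roughly 40 spines with linear summation, or fewer if clustering triggers NMDA spikes. To measure your own value, use two-photon uncaging near 720 nm, calibrated against miniature EPSCs.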